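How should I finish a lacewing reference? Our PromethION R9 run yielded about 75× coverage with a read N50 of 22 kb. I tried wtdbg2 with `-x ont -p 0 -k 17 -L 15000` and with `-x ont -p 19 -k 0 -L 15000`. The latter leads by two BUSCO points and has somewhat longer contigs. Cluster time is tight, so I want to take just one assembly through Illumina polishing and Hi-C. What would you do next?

A reference built straight from the leading run could lack genes and joins that you have already assembled in the other. Your first command uses ordinary k-mers and your second uses homopolymer-compressed ones. They probably detect different read overlaps, so even the poorer draft can span gaps in the better one, and their merge can surpass both.

1. Compare the genes themselves, as this is the step that matters most. Run BUSCO identically on both drafts and extract the complete identifiers, including duplicated ones. The number found only in the weaker draft, divided by the number searched, is roughly the most completeness you can gain.

2. Align the drafts and look for contigs in one that bridge breaks in the other. If the weaker offers neither genes nor bridges, skip merging.

3. If they are complementary, give quickmerge the more complete draft as query. Begin with `-ml 10000` and set `-l` close to the N50 of the other draft. Expect some genes not to transfer.

4. Assess the merge and both inputs at the same polishing stage, because base errors depress BUSCO scores. Keep it if it is more complete and more contiguous, has a believable length and shows little added duplication. Wrong joins also increase N50, so never judge by that alone.

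5. Include a Flye assembly in the comparison. Support for merging is thin and does not extend to high-accuracy reads, and an unmerged draft from another assembler may prove best.

6. Polish only the chosen assembly, which saves cluster time. Three Racon rounds and then three Illumina Pilon rounds are a reasonable start. Afterwards, purge haplotigs with cutoffs read from your own coverage histogram.

7. Check for missing or duplicated content by comparing short-read k-mers with the assembly. Finally, scaffold it and use the Hi-C contact map to correct misjoins.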